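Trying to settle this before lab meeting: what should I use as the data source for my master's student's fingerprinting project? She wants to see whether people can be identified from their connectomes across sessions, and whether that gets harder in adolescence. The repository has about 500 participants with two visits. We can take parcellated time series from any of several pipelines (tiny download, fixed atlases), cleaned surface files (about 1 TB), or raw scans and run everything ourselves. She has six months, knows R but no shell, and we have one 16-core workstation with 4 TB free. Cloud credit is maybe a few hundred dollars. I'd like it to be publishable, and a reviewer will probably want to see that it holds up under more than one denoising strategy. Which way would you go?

Take the parcellated time series. Fingerprinting needs only connectivity matrices, she can do it all in R, and the multiple pipelines answer your reviewer. Processing 1,000 raw sessions would take months on that workstation.

1. Check first that the pipelines really differ in denoising and come with motion estimates. Choose two or three, including with and without global signal regression, and use the same participants throughout. A labelled step occasionally never ran, so subtract each pipeline's variants for the same scans. A maximum absolute difference of zero means the option changed nothing and cannot count as a second strategy. Check that band-passed series lose power above the stated upper cutoff, too. If filtering differs, take unfiltered versions and apply one filter herself.

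2. Use one atlas of about 200 to 400 regions, with a second as a check. Equalise usable scan length, ideally at five minutes or more, since longer scans identify better.

3. Correlate each person's first connectome with everyone's second, and vice versa. Report identification accuracy, but model a continuous score, such as self-similarity minus mean similarity to others, because accuracy may hit ceiling.

4. Fit age as a smooth term in mgcv, adjusting for motion, time between visits and any site differences. Younger participants move more, which can mimic development, so repeat in a low-motion subset. Keep pool sizes equal when comparing accuracy across ages.

The surface files are worthwhile only if she needs individualised parcels or a missing atlas, and they are already committed to one cleaning strategy. If the pipelines prove too similar, add global signal regression to the time series, and save the cloud credit for reprocessing a small subset.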